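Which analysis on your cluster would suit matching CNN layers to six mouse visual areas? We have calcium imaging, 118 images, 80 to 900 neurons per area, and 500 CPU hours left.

I'd start with representational similarity analysis, with neuron counts matched across areas. It needs no fitted mapping, which helps with only 118 images, and should take a small fraction of your 500 hours on ordinary CPUs.

1. Average each neuron's deconvolved activity over about 0.5 seconds from image onset, keeping trials separate.
2. Build each area's dissimilarity matrix with cross-validated distances, available in Python's rsatoolbox, so that noise doesn't inflate them.
3. Subsample every area to 80 neurons about 100 times, because larger populations otherwise score better just by being less noisy.
4. Extract and cache each layer's activations once. Try images downsampled to about 64 pixels too, if the network allows, given the mouse's low acuity.
5. Compare neural and layer matrices by Spearman correlation. Plot scores against depth with split-half noise ceilings, and bootstrap over images, and animals if possible, for uncertainty on the peaks.

Also run cross-validated ridge regression on 20 to 50 principal components, which is cheap, and is the better choice for predicting individual neurons or if your images lack repeats. It can favor different layers because it reweights the features, and bootstrapping one method won't reveal that. The gap may or may not be large in your data, so compare it with how much each method's peaks move between halves of your animals or trials.

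Include an untrained network as a baseline, and time one area before submitting everything. Mouse areas often have broad, overlapping peaks, so claim what both methods support, which may be a range of layers or just an ordering of areas.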